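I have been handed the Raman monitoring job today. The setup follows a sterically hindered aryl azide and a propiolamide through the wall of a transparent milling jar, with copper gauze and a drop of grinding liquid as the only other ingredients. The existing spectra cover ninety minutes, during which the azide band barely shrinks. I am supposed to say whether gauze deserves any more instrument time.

These spectra only tell me how unaided gauze starts, which could be far below what it can deliver. I would instinctively skip a reductant with copper metal, yet sodium ascorbate can make it considerably more productive.

Once I have checked azide stability and excluded leftover sodium azide, I will book two eight-hour runs, one with one equivalent of ascorbate and one without. I will verify the Raman trends by internal-standard NMR at 3, 6 and 8 h, and extend if product is still accumulating. Precedent is sparse, so my own paired curves must decide.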